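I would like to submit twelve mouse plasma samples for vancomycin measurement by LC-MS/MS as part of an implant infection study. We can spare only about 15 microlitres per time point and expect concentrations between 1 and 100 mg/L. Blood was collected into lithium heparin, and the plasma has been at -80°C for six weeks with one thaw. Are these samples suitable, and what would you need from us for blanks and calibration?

Yes, these should be suitable. Lithium heparin, six weeks at -80°C and one thaw are all fine for vancomycin, and 15 microlitres is usually enough for one extraction, though perhaps not a repeat. Please send:

1. The samples on dry ice in small, low-binding tubes, without thawing them again.
2. About 1 mL of pooled, drug-free lithium heparin plasma, ideally from the same strain, for blanks, calibrators and quality controls. Commercial mouse plasma will do.
3. A few milligrams of your vancomycin, with its certificate of analysis, plus an aliquot of dosing solution if you want it checked.
4. A list of sample IDs, doses, sampling times, other drugs, any haemolysis and the infecting organism.

Calibration should cover about 0.5 to 100 mg/L. Flag likely peak samples so they can be diluted at the first attempt.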